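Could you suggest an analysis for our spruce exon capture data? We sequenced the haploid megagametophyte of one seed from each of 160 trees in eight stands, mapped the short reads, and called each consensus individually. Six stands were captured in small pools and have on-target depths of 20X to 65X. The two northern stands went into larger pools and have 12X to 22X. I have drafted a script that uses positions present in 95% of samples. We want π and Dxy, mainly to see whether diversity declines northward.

Your northern stands are also your shallowest, which could produce a northward decline by itself. Shallow consensus sequences look too much like the reference and one another, probably because divergent reads map poorly and callers favor the reference base.

Drop the 95% rule. Variable positions fail most often, so it may make the depth effect fade while removing much of the diversity you came to measure. Control depth through which trees you include.

1. Mask each sample separately. Start by excluding reads below mapping quality 20, calls below quality 30, heterozygous calls, positions within 5 bp of indels, and long tracts shared with relatives.

2. Compute each pair's distance as differences divided by target positions called in both, counting invariant positions.

3. Plot on-target depth against distance to the reference and mean distance to a fixed panel about equally related to all stands. Otherwise, ancestry could pass for depth.

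4. Put your minimum depth where the curve levels out. This is the decision that matters most. Evidence for any particular threshold is narrow, so trust your own plot.

5. Among qualifying samples, average distances within stands for π and between stands for Dxy, by chromosome where targets are placed.

6. If a northern stand has fewer than two qualifying samples, divide its π by that of similar-depth samples from one well-sampled southern stand, over the same targets. If you lack matches, downsample southern reads and call them again.

7. Replot the retained samples. If the remaining trend rivals the stand differences, one correction is to multiply distances by f(standard depth)/f(observed depth), where f is your fitted curve.

8. Repeat without any admixed tracts or inverted chromosomes.

To see what your draft filter costs, tighten it gradually while tracking polymorphic sites, π, and reference distance. Falling per-site values mean selective loss of variation. Finally, emphasize relative comparisons, since even deep samples may underestimate absolute diversity.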